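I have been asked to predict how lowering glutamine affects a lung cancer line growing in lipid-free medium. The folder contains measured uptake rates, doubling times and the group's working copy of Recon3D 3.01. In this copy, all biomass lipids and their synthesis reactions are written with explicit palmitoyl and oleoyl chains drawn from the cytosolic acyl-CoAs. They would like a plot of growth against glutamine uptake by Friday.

Most people would close sinks and demands, enter the uptake rates and maximise biomass. Is there any reason I shouldn't? In stock Recon3D 3.01, that gives zero growth without lipids, because the Rtotal placeholders have no source once the triglyceride sink shuts. But this copy builds its biomass lipids directly from real acyl-CoAs, which the network can make, so a pooling reaction would add nothing. I'll use the ordinary setup, compare baseline growth with ln 2 divided by the doubling time, and step the glutamine bound down for the plot.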